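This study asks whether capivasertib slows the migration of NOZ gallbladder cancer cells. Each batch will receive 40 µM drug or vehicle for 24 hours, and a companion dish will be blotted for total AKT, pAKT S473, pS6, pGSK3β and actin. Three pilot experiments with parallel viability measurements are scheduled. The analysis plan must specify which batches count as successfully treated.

Each band will be expressed as (band/actin in treated cells) / (band/actin in vehicle). A batch will qualify when pS6 is reduced, pGSK3β confirms inhibition, and actin is even. Reduced total AKT will be acceptable but unnecessary for qualification. A day of capivasertib at this dose can lower the protein, so insisting on stability could exclude well-inhibited batches and favor weak treatments. We anticipate higher pAKT/actin, subject to confirmation in the pilots. Numerical limits will be locked before migration is measured and must accept treated pilot samples while rejecting comparisons between vehicle replicates.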